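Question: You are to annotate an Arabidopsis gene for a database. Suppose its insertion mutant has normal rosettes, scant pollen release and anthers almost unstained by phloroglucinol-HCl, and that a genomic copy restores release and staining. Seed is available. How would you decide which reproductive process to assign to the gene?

Model answer: A second mutation is the obvious concern, but complementation excludes it as the cause.

The weak link is judging a mixed population through a method sensitive to part of it, since the remainder goes unreported. Detergent agarose gels similarly overlook protein assemblies that are small or fall apart in detergent.

Here the visible part is mainly lignin's coniferaldehyde residues. Lignin loss may be overstated and the gene misfiled under dehiscence. Joint rescue cannot show that one trait causes the other.

Such anthers can retain lignin autofluorescence, probably with a different composition, and open punctually while their pollen aborts, though the frequency is unknown. I would therefore compare three or more plants with wild type, using sections at stages 11 to 13, Alexander staining of intact anthers, and wall autofluorescence. Closed or late anthers containing pollen justify "dehiscence". Normal opening with collapsed grains justifies "pollen development", with the staining recorded separately.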